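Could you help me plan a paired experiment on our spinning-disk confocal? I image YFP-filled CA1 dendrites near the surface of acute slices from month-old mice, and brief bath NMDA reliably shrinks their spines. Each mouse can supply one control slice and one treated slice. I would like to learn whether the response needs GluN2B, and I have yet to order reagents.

Order conantokin-G, which competes at the GluN2B glutamate site. This choice matters more than the microscope or the pairing. Shrinkage needs agonist binding and the GluN2B tail, but no ion flow. The customary allosteric inhibitor, Ro 25-6981, spares it even with about half the current gone, so you could wrongly rule GluN2B out. Ifenprodil binds where Ro 25-6981 does and may mislead you too.

1. Assign one slice per mouse to 2 µM conantokin-G and its partner to vehicle. Incubate for 40 minutes before recording, and continue treatment until the last stack.
2. Follow about 15 spines on several dendritic segments, imaging every 4 minutes for a 30-minute baseline.
3. Perfuse 20 µM NMDA for 3 minutes, then image for another hour.
4. Subtract background from each spine's integrated fluorescence, correct for overall brightness changes, and divide by its baseline mean. Reject recordings whose fitted baseline drifts over 7%, since you expect to lose only about a seventh of the volume.
5. Calculate each mouse's treated-minus-vehicle difference at 50–60 minutes. Begin with eight or nine mice and adjust for pilot variance. GluN2B dependence should appear as much less shrinkage with peptide.
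6. If shrinkage remains, test the peptide on NMDA receptor field potentials in 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. Roughly two-thirds inhibition shows that it is active, though not that it blocks structural signaling.
7. If possible, check that D-APV prevents shrinkage and MK-801 spares it. Protection by MK-801 would suggest that your preparation needs ion flow, making allosteric drugs potentially useful.

Conantokin-G cannot separate pure GluN2B receptors from those also containing GluN2A, and its selectivity is not fully mapped. Seek genetic confirmation before making a strong claim.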